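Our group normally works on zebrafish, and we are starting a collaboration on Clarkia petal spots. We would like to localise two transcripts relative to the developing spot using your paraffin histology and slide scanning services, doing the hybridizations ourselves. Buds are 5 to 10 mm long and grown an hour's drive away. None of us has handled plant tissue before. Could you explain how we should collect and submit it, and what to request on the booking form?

Please fix the buds where they grow and bring them to us in cold 70% ethanol. Contact us beforehand to agree a date and a small pilot, since plant tissue needs slower processing than zebrafish.

Take fresh 4% paraformaldehyde in RNase-free PBS with 0.1% Tween 20, ice, a desiccator and a portable pump. Collect about five buds per size class from different plants. Remove the sepals, measure and photograph the petals, and notch one edge, in case processing removes the pigment. If spots aren't visible yet, photograph older buds for their expected position.

Immerse immediately in 20 volumes of fixative, one bud per vial. Petals trap air, so apply gentle vacuum for 10 to 15 minutes, release slowly and repeat until they sink. Replace the fixative and leave for 12 to 16 hours at 4 °C, travelling on ice. Rinse in PBS, then give 30 to 60 minutes each in 30%, 50% and 70% ethanol.

On the form, request "plant tissue for RNA in situ, RNase-free handling, no eosin or other tracking dye, extended wax infiltration, 8 µm serial sections on charged slides, unstained and left in wax". Attach photographs marking a cutting plane through the spot. Ask for adjacent sections on separate slides for the two probes, spares for sense and positive controls, and 20× brightfield scanning (fluorescence if applicable). For NBT/BCIP, specify aqueous mounting, since solvents strip the signal.

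Also request "brightfield scan before dewaxing". Petal pigment can survive in wax and then disappear during dewaxing and hybridization, as in snapdragon. Clarkia may differ, so we'll check in the pilot. If the spot shows, you can overlay scans of pigment and signal from the same section.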